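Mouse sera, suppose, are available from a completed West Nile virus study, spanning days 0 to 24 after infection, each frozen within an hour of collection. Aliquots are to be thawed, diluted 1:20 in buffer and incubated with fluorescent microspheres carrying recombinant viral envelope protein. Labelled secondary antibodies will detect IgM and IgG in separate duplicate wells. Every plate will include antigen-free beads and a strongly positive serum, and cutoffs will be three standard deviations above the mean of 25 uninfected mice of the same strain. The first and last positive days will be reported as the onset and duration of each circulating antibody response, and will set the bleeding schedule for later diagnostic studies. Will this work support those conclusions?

The first and last positive days will reflect circulating antibody only if it is equally detectable throughout the time course. Background does not worry me much. Antigen-free beads reveal sticky sera, and three standard deviations above 25 matched mice should give few false positives. Cross-reaction with other flaviviruses is also irrelevant in a controlled infection.

False negatives are harder to exclude. Prompt freezing preserves antibody, but it also preserves complement, and no inactivation step is described. Antibody clustered on a bead, especially IgM, can bind C1q and trigger deposition of C4 and C3 fragments, which obstruct the secondary antibody. Some laboratories find this masking in bead assays, while others do not. Mouse complement is labile, but a 1:20 dilution may leave enough to matter, depending on the buffer. Weak early or waning signals could then fall below the cutoff. Blank beads and uninfected sera lack the immune complexes that start this process, while a strong positive could stay positive despite substantial masking, so the controls would look fine.

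The two isotypes also share the same antigen. Separate wells separate their detection, but each well still contains both. As IgG rises in concentration and affinity during the second and third weeks, it can occupy envelope sites that IgM would otherwise bind. IgM could therefore appear to end while it is still circulating, and later bleeding schedules would inherit that error.

Finally, sampling stops at day 24. IgG will almost certainly persist beyond that, and IgM may too, so a positive final sample gives only a minimum duration.

As written, I doubt the work supports those conclusions. I think masking is a substantial risk, though I cannot say by how many days it would shift the window. I would heat aliquots at 56 °C for thirty minutes and deplete IgG from those used for IgM, comparing each treatment with untreated early, middle and late sera to check for recovery or loss. The schedule should then rest on the validated detection windows, with day 24 positives understood as ongoing.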